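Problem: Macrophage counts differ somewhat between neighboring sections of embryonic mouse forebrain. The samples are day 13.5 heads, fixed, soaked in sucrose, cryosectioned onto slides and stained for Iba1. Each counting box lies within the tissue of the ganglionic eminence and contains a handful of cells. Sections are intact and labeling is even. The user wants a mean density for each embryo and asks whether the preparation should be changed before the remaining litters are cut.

Assessment: Cryosection processing does distort counts of macrophages perched on the ventricular surface. Nothing surrounds those cells, so they can wash off or settle elsewhere on the slide. Measuring that population calls for thick vibratome slices, each covered again with agarose before staining.

Here, however, every box is inside the ganglionic eminence. The surrounding tissue holds the counted cells in place, and an agarose cover would add work without benefit. With only a handful of cells per box, ordinary sampling variation is enough to make neighboring sections differ.

Action: Continue with slide-mounted cryosections. Sample at regular intervals through matched anatomical levels, and place boxes by a rule chosen in advance. Count Iba1-positive cell bodies with a nucleus, treating box edges and section boundaries consistently. For each embryo, divide the summed count by the summed volume sampled, which is box area multiplied by section thickness. Add more boxes if the estimate remains noisy. Report the result as density within the tissue, with one value per embryo.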